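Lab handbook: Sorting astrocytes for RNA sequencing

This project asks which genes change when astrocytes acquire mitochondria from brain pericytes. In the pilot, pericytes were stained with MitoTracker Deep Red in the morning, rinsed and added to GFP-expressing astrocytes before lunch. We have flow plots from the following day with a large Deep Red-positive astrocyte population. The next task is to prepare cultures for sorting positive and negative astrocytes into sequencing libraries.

Stain the pericytes a day ahead and rest them in dye-free medium for about 24 hours before they meet the astrocytes. Rinsing removes extracellular dye, but freshly stained cells keep releasing more, which labels the astrocytes' own mitochondria. The pilot schedule could therefore fill the positive library with cells that received no organelles.

1. Stain attached pericytes in a T75 flask with 100 nM MitoTracker Deep Red in 10 mL complete medium for 20 minutes at 37°C to load their mitochondria.
2. Rinse thoroughly with PBS, then wash five times with 10 mL growth medium to clear the staining solution.
3. **Incubate in 12 mL dye-free medium at least overnight, preferably for 24 hours.** This step matters most because loosely held dye needs time to leave. Use the same interval for every replicate.
4. Discard the medium, rinse with PBS, trypsinize, neutralize and centrifuge. Wash the pellet twice in 10 mL medium so that released dye is left behind.
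5. Count the pericytes and add them to the GFP astrocytes, starting at 1:1.
6. In every run, also culture stained pericytes above astrocytes in a 0.4 µm insert for the full co-culture period. Subtract the percentage of positive astrocytes obtained with unstained donors from the insert percentage to estimate background.
7. Before sequencing, compare rests of 1, 6, 16 and 24 hours on the sorter. Choose one with near-zero background, no shift in median fluorescence and bright donors. Support for 24 hours is limited to microscopy in a few cell types, and a sorter may detect fainter leakage.
8. Check confocal stacks and time-lapse images for discrete, moving mitochondria inside astrocytes, because dye might still cross cell contacts. Confirm key findings with a mitochondrially targeted fluorescent protein.

Set the sorting gates from these new cultures and their controls.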